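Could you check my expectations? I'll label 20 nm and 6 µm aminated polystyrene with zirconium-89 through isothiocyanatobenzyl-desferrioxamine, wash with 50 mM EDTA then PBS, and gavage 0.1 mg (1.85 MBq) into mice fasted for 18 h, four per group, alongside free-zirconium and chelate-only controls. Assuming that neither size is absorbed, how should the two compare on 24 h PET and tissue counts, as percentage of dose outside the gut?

Let's start with what we count, which is zirconium wherever it happens to be. If neither particle crosses the gut wall, activity can appear elsewhere only through absorbed label or through contamination and misassigned signal.

We should consider whether the sizes could shed label differently. At equal mass, the 20 nm beads have about 300 times the surface area, and they are harder to wash free of small molecules. A fasted stomach could also release some zirconium. But any loose label still has to cross the intestine, and both zirconium salts and zirconium-desferrioxamine are poorly absorbed by mouth. If we generously let 10% come loose and 1% of that be absorbed, we get just 0.1% of the dose outside the gut. To reach even 1%, we would need essentially all the label to detach. The EDTA wash makes loosely bound metal less likely, and our two soluble controls directly show how much absorption to expect.

Then we have the measurement itself. Strong gut activity can spill into neighbouring organs on PET, and faeces can contaminate fur, urine or dissected tissues. This could exceed a tiny true background, but it shouldn't resemble substantial organ uptake once we count clean, excised tissues. With a half-life of about 78 hours, roughly 80% of the activity remains at 24 hours, so sensitivity is ample.

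We should therefore expect both sizes to look essentially alike, with near-zero activity outside the gut, probably well below 1% of the dose and roughly a tenth of a percent or less in individual organs. Most activity should have left in the faeces, with the remainder mainly in the caecum and colon. Gut retention may differ somewhat, but traces in bone or kidney comparable to the soluble controls would not indicate particle absorption.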